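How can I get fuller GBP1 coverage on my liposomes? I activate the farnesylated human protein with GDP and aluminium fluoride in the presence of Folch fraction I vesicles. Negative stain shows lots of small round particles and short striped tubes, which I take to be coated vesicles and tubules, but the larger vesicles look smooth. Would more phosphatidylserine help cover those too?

Switch to brain polar lipid extract, or include 25% cholesterol if you must keep Folch. Negative charge does not ensure binding, and adding 10% phosphatidylserine or PI(4,5)P2 is unlikely to help.

Your small particles probably contain no membrane. Beside Folch vesicles, GBP1 mostly tucks its farnesyl tails into its own polymers. Face-on, these are discs roughly 59 nm wide with a hub and an outer ring. Sideways, they look like tubes with stripes about 8 nm apart. Stain a reaction without liposomes and see whether the same objects appear. A real coat traces the vesicle edge and is around 28 nm thick.

Confirm it by FRET, since free polymers would pellet too. Label near the C-terminus with Alexa Fluor 488, include 0.5% rhodamine-PE in the vesicles, and excite at 495 nm. After correcting for direct rhodamine excitation, I590/(I590 + I520) should climb on activation.

Not every lab sees the same lipid dependence, so test your Folch with polar extract as the positive control.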